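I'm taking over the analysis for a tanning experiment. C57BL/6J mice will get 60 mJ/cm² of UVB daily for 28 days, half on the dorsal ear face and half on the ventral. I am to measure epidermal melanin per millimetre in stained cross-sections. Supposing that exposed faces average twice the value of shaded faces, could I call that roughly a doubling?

My baseline comes from the treated organ, and if treatment lowers a baseline, the effect looks bigger than it is. These very ears do that in the dermis, where the shaded face drops below unirradiated levels and the total barely changes.

The error depends on that drop, however, and I'll be measuring epidermis. With this strain and regimen, epidermal melanin rises on the exposed face with no detectable change on the shaded one. Splitting the mice between dorsal and ventral exposure also balances any anatomical difference.

I could call it roughly a doubling. I'll average sections within each mouse and report the exposed-to-shaded epidermal ratio with its confidence interval.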